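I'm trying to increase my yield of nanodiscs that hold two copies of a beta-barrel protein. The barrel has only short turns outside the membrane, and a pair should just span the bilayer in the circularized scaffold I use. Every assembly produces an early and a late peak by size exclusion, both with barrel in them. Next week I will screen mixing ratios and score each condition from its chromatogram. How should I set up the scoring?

The natural first move is to maximize the early peak, but that could select for single barrels. A closed scaffold has no way to expand around extra protein. One barrel leaves space for a broad patch of lipid, whereas two push lipid out and can form a tighter, oval particle that emerges later.

Identify the peaks before screening. Each added barrel displaces about 2P/0.6 lipids, where P is its footprint in nm², pore included. Compare that with the 2(A − P)/0.6 lipids in a one-barrel disc, where A is the area within the belt. When a pair just spans the bilayer, expect to lose about a third, or more if the disc deforms. The late peak is therefore your provisional target.

This behavior is not known to be general, so collect both peaks from one assembly and count barrels in their cryo-EM class averages. On a calibrated gel, pairs should give equimolar barrel and scaffold. A one-copy marker with a smaller scaffold cannot substitute, since it may co-elute with pairs. Then score conditions by the confirmed peak's area.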